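An inactive analogue is meant to tell you whether a compound acts specifically. CLR03 does that job for the inhibitor CLR01. But in fibroblasts without serum, CLR03 reduces viability at doses that CLR01 leaves unharmed, and nobody knows why. The control signal sinks, and the inhibitor seems less impressive than it is.

Now take geology. To estimate the products of weathering, you extract weathered rock and subtract the yield from fresh rock. Yet fresh rock can yield more, probably because crushing leaves surfaces that dissolve easily. Your estimate may even turn negative.

The chemistry differs, but each time we have subtracted something with a life of its own.

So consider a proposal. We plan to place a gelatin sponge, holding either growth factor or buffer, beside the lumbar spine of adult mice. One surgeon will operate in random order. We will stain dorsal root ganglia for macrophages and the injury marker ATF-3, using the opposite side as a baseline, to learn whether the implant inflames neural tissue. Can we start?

Ask what our zero has been through. Like the analogue wells and the crushed rock, the buffer mice have received something that may move the measurement. If gelatin attracts macrophages, both groups will rise together. We will see ATF-3, blame the surgeon, and underestimate the implant. The opposite side cannot help, because it lacks both operation and sponge.

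For gelatin in mice, that is only a suspicion. But in rats, a buffer-soaked collagen sponge does recruit macrophages to ganglia and nerves that it probably never meets. And surgery alone induces just as much ATF-3 with fewer macrophages, so that marker cannot convict the surgeon.

Before starting, then, add mice that undergo the identical exposure and receive nothing. Measure ATF-3 from day 1, and count macrophages per area in ganglion and nerve around days 1, 3 and 7. If the soaked gelatin contributes, the buffer mice should exceed this new group.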